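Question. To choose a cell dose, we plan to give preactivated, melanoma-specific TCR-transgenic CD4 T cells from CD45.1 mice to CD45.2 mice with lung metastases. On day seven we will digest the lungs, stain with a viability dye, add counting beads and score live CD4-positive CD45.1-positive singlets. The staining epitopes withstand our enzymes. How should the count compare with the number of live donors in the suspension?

Model answer. Enzymatic stripping of markers is the obvious concern, but these epitopes survive digestion. What matters is that every cell must display a typical trait before it is counted. Such a requirement discards the unusual members of a group, leaving it looking smaller and more uniform than it is. In plant genomics, rejecting every short upstream reading frame found fused to the main coding sequence loses real regulators, whose genes also make fused splice variants.

Here the trait is surface CD4, so the count will be low, and we might choose a needlessly large dose.

Within a week, a large fraction of these donors in the lung can be CD4-negative. They kill better and co-produce IFN-γ and TNF-α less often, so the gate would also understate cytotoxicity and overstate polyfunctionality. Count all live CD45.1-positive singlets, setting the boundary with tumour-bearing mice given no cells. Only then split them by CD4, using unstimulated samples, and report both subsets at each dose.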